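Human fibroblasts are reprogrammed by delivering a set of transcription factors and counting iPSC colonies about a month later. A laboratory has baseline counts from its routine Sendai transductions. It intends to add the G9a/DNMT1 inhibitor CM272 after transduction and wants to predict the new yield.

Colonies require both factor supply and responsive chromatin, so roughly:

Colonies = cells seeded × fraction retaining factors × probability of conversion.

CM272 raises the last term, about tripling lentiviral yield without increasing transgene expression. However, it also induces interferon genes, and Sendai supplies factors only while its RNA replicates. If the middle term reaches zero, so does the product, however many wells you seed. Evidence is limited and interferon's role unproven, but plan for no colonies unless a small pilot shows otherwise. Omit CM272, or switch to episomal plasmids or lentivirus.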